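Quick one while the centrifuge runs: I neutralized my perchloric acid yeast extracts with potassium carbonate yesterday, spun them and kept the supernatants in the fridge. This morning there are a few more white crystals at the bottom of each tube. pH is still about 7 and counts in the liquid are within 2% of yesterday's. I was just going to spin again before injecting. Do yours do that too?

Yes, that's normal, and spinning again is the right thing to do. The crystals are potassium perchlorate, which is poorly soluble in the cold and often keeps coming out overnight after the first spin. With the pH still at 7 and counts within 2%, there's no sign that you have lost anything to the pellet.

- Spin for five to ten minutes at full speed at 4 °C, since warming redissolves some of the salt.
- Move the supernatant to a fresh tube while it is still cold, leaving the last few microliters so that no crystals reach the injector. The old tube goes in the radioactive waste.
- Keep the extracts cold until their turn, then inject as planned.

If any will be waiting more than a few days, freeze them and give them another quick spin after thawing, as a few more crystals may appear.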